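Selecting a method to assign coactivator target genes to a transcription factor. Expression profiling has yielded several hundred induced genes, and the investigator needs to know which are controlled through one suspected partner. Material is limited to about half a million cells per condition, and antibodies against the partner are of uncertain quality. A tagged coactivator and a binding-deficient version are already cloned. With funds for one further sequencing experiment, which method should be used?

Use RNA-seq to compare vector, wild-type coactivator and the binding-deficient mutant, each with and without partner depletion. This tests which genes need the partner, requires no antibody, and fits easily within half a million cells.

Run three biological replicates, giving 18 poly(A) libraries at 20 to 30 million reads each. If funds are tight, use 3' counting libraries and keep the replicates. If you must cut conditions, drop the mutant and keep the depletion, because one binding surface can serve several partners and the mutant alone can overstate dependence on yours. Harvest early, ideally 8 to 24 hours after induction, to limit secondary effects. Before submitting, confirm equal construct expression and check by qPCR that depletion covers every expressed family member and blocks known targets.

Assign genes to the partner when depletion significantly reduces their induction by wild type, measured against vector in the same background, with loss in the mutant as supporting evidence. Keep discordant genes separate, because mutations can disrupt other interactions and knockdowns leave residual protein. Motif enrichment and public binding data can then rank likely direct targets at no cost.

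If direct binding is the real question, choose anti-tag CUT&RUN instead, comparing wild type with and without partner depletion, untagged cells and, if affordable, the mutant at about 100,000 to 150,000 cells per replicate, and intersect the peaks lost on depletion with the existing gene list. Light fixation may help retain a coactivator, so pilot it by qPCR. Occupancy alone does not prove regulation, however. Conventional ChIP-seq is the weakest option with so few cells and doubtful antibodies.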